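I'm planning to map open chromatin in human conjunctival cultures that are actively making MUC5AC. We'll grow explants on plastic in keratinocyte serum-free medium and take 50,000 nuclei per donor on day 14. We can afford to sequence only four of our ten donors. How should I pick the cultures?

You're selecting for current synthesis, so be wary of ranking by content, which also reflects how quickly product is cleared. T cells that rapidly dispose of newly labelled mitochondrial protein look like poor producers after a warm wash. Goblet cells may mislead the other way by keeping old mucin, and you could end up sequencing a silent gene.

In your conditions, MUC5AC staining and mucin release persist when the mRNA is undetectable and little intact protein remains. Save fresh epithelium from each donor as a baseline, and freeze your nuclei while you test sister outgrowths from days 7 and 14. Choose only cultures that maintain quantifiable transcript, a clear smear at around 500 kDa and above, and stored and secreted mucin per unit of cell protein. Pilot this before booking the sequencer, because quite possibly none will qualify.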